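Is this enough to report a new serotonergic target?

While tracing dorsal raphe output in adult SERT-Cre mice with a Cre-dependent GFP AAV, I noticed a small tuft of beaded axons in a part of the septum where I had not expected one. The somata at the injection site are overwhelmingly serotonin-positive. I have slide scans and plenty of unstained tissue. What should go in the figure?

Green axons like these can arise in two ways. Most belong to serotonin neurons in which Cre activated the reporter, but some belong to neighbors in which the vector expressed without Cre. The second group can supply up to about a tenth of labeled ascending axons despite good-looking somata, and could form a tuft by converging. That figure is poorly established for FLEX designs, although they leak too.

Your figure therefore needs to show what those particular axons contain. Triple-label the septum, and any other target you claim, for GFP, serotonin and the serotonin transporter (SERT). Acquire z-stacks at 63×/1.4 with a one Airy unit pinhole, and show either marker tracking the green fiber across consecutive slices. A single overlapping spot may be two axons crossing. For each mouse, report double-labeled length over total GFP length.

Also inspect the septum in injected Cre-negative mice, which can expose leak but cannot identify your tuft. If the tuft lacks both markers while surrounding serotonin axons at that depth stain well, call it unconfirmed and leave it off the map.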